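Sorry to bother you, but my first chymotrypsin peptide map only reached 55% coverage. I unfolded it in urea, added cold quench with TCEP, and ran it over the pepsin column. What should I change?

My best bet is incomplete disulfide reduction, so I'd change the TCEP step first. Chymotrypsin has five disulfides, TCEP works slowly in cold acid, and peptides that remain linked are missed by an ordinary search.

Try a quench giving final concentrations of 250 to 400 mM TCEP and 2 M guanidine or 3 to 4 M urea, with a three-minute hold on ice. Check that the mixture reads pH 2.5, since TCEP hydrochloride is strongly acidic. The quickest diagnostic is to plot your gaps against the sequence, because gaps around cysteines point to reduction. To confirm, hold one undeuterated aliquot in quench for 30 minutes at room temperature and see whether they fill in.

The next suspect is autolysis, if your urea step was near neutral pH. Molecules that are still active rapidly digest those that have unfolded, so peptides containing Phe, Tyr, Trp or Leu can disappear. Look for extra fragments on a gel of the urea-treated sample, remembering that reduced alpha-chymotrypsin normally separates into its chains. Keep the stock cold in 1 mM HCl and put the denaturant in the acidic quench, as you will need to for labeling anyway. Autolysis may also affect your fully deuterated control later, even in 6 M guanidine. Check by preparing it with and without an inhibitor such as PMSF, added before the denaturant. Keep both, since a covalent inhibitor can hide the catalytic peptide.

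If you mostly see long peptides or a late hump, digestion is limiting. Halve the flow through the pepsin column, warm it to 15 to 20 °C if possible, and check its activity with a standard protein. If the signal is simply weak, load 50 to 100 pmol.

Before running anything, search your existing data with nonspecific cleavage and no fixed cysteine alkylation, an easy setting to inherit by accident. Also calculate coverage against the three mature chains, since activation removes two dipeptides from chymotrypsinogen.

If you are still below about 80%, pool identifications from three MS/MS runs, allow singly charged precursors, and then try nepenthesin II or fungal protease XIII for complementary cuts. Make the final map under your real quench conditions, since peptides that need long, warm reduction won't appear in the labeled runs.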